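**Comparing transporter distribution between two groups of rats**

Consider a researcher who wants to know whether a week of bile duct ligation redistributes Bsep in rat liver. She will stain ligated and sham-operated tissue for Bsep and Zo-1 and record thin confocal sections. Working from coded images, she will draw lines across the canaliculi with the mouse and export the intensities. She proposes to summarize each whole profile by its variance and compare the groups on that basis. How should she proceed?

A canalicular profile arises when fluorescence is sampled along a line running from one hepatocyte, across the canaliculus, into its neighbor. In normal liver, Bsep is concentrated in a narrow band. Internalization moves some into the cytoplasm, making the trace broader and flatter. Whole-profile variance is the customary summary of this change in shape.

The best score depends on how the lines are obtained. When software extracts profiles, filters them on Zo-1 and retains the top-ranked ones, variance is outperformed by the ratio of Bsep at the junction peaks to Bsep in nearby cytoplasm. An automated analysis of these livers would call for that ratio.

This researcher, however, places her lines by hand. On such profiles, variance gives the best separation of ligated from control liver. Junction ratios still do better than center ratios, and the fraction of signal inside the canaliculus fails to detect the change, but none improves on her choice. The ordinary procedure applies.

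1. Stain and image both groups under the same conditions, avoiding saturated pixels, which distort the shape of a trace.
2. With the images still coded, use Zo-1 to find straight, unbranched canaliculi in several fields from each rat.
3. Draw each line at right angles to the canaliculus and centered on it. Hold the dimensions constant, for example at 8 µm long and 0.3 µm wide, so that every trace includes a comparable stretch of cytoplasm.
4. Export the Bsep intensities, applying the same background correction and intensity scaling procedure throughout.
5. Calculate the variance of each profile over its full length, without dividing it into zones.
6. Average the values for each rat, decode the groups, and compare them with the animal as the unit of replication.

She should keep her hand-drawn lines and score them by whole-profile variance, as proposed.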